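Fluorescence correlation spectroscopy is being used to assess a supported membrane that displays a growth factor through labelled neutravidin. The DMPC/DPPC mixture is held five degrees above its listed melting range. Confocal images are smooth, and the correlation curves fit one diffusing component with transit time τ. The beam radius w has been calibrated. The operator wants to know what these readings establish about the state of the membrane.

Fluctuations come from molecules crossing the beam, giving D = w²/(4τ). Anchors detouring around unresolved islands still cross, so one component can fit, with D = fD₀, where D₀ is the unobstructed value and f < 1. Estimating f therefore requires a matched, fully fluid reference. Because neutravidin can apparently create gel islands just above melting, bare-lipid data cannot establish f = 1. Hence compare diffusion and, above all, take atomic force images at working temperature before and after coupling. Evidence for gel is indirect, so check whether warming reversibly erases new features.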